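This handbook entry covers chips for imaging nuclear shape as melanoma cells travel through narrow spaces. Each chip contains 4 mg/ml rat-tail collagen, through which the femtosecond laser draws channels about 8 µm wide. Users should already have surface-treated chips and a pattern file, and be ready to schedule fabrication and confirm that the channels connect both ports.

1. Set the collagen, then age it hydrated for about 24 hours before writing. Channels in fresh gel close when the laser's bubbles collapse. The minimum wait is unknown, so test shorter waits before adopting them.
2. Calibrate at each depth in equally aged gel, because deeper channels narrow.
3. Write, then allow up to two hours for bubbles to clear, since gas makes channels look open.
4. Check reflectance cross-sections and perfuse 0.5 µm beads before seeding, as cells block flow.
5. If channels close, check gel age before increasing pressure.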